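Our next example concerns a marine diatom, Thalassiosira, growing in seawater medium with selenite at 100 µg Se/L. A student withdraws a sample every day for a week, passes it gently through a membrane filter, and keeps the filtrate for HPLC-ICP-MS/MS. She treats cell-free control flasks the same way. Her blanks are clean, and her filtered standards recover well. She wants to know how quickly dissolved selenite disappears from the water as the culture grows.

Does she need to change her sampling? Think about when selenite on cell surfaces causes trouble. If you extract a pellet and call everything in it intracellular, you count whatever clung to the outside too. Plain saline can leave that selenite behind, which is why such pellets get three centrifugal washes containing 25 mM phosphate.

But look at what goes into her instrument. It is the filtrate. She extracts no cells, so nothing on their surfaces can be mistaken for their contents. Ordinary gentle filtration is right, and rinsing the cells into her sample would only add selenite that had already left the water.

So she goes ahead. She quantifies selenite against matrix-matched standards, plots concentration against time, and takes the slope over the interval of interest. She then subtracts any loss rate in the cell-free controls. She reports the result as net removal of dissolved selenite, a quantity that properly includes uptake, surface binding and conversion to other forms. That answers the question she asked.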